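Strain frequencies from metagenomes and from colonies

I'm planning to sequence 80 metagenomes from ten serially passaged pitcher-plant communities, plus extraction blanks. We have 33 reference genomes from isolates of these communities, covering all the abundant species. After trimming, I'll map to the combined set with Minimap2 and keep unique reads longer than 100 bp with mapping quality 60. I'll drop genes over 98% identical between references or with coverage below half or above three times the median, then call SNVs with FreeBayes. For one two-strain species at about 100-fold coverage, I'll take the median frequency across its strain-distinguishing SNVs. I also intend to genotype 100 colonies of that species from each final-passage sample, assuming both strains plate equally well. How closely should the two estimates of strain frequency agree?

At 100-fold coverage, one SNV has a sampling error of about five percentage points for evenly mixed strains, but the median across many SNVs reduces this to roughly one point. Your filters remove most cross-species mapping and copy-number distortions, and the median resists the remaining odd sites.

With equal plating, colony sampling dominates the uncertainty. For 100 colonies, the binomial standard error is five points at 50% frequency and three points at 10%.

The estimates should therefore agree closely, with little systematic offset. Expect typical differences of roughly three to five percentage points, with about 95% within ten points, and smaller gaps when one strain dominates.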